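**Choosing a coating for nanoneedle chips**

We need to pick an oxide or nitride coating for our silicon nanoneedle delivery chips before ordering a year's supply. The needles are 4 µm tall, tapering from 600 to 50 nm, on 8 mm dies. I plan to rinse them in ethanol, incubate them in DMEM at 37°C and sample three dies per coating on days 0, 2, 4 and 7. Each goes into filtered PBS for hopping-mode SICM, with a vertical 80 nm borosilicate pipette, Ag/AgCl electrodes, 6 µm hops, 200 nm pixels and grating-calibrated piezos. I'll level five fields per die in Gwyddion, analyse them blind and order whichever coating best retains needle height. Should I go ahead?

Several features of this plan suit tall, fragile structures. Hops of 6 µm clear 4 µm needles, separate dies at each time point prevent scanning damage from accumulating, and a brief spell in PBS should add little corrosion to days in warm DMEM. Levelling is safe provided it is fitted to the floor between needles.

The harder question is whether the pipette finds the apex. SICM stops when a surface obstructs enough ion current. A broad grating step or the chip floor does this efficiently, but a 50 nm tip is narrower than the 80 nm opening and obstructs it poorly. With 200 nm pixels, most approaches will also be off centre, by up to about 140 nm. What is left to stop the descent? The flank widens by only 275 nm in radius over 4 µm, placing it about four degrees from the pipette's axis. Such a wall runs alongside the opening and hardly restricts the current, so the setpoint may not be reached until the floor. A perfectly intact array could then look flat. Smaller pixels cannot improve sensitivity to the wall, and the grating only establishes how far the piezos move.

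Normalising to day 0 would not help if those needles were already invisible. Worse, damage that broadens a tip could make it appear, rewarding the poorer coating.

That risk is too large for a year's order. Keep the incubation design, but replace vertical SICM with side-view SEM of rinsed, dried dies, and rank the coatings on those heights.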